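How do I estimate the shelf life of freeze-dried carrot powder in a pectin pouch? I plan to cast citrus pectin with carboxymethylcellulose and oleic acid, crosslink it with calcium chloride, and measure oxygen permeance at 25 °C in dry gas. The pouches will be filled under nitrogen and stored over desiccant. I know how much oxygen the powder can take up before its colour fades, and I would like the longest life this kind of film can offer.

Divide the tolerable oxygen uptake by the daily ingress, which is permeance × pouch area × oxygen partial pressure difference, assuming tight seals. But settle your calcium salt first, because chloride could shorten the answer.

With the same amount of calcium, propionate or acetate gives a film that passes less oxygen when dry. This is established for one citrus pectin, including in your type of blend, where the advantage is about sixfold at best and can be far smaller. Labs differ in their results, so don't simply multiply your shelf life by an assumed factor.

For every 3.0 g of pectin in the blend, use 354 mg of anhydrous calcium propionate, which is 1.9 mmol. Make at least four independent films that way and four with 1.9 mmol of chloride. Measure them at your storage humidity and compare permeance multiplied by thickness.

If propionate shows no advantage, exclude pinholes, cracks, leaks and the instrument's limit before settling for chloride. If it wins by more than the replicate scatter, make the pouches with it and put its measured permeance into your calculation.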